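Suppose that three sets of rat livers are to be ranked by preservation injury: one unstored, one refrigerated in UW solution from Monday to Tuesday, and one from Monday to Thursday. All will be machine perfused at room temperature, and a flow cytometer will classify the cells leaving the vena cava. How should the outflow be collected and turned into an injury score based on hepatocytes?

Let H be the number of whole, nucleated ASGR1-positive cells without leukocyte or endothelial markers, our presumed hepatocytes. Let N be all other nucleated cells. The score is S = H/(H + N).

A hepatocyte enters H only if it detaches, stays whole and washes out during collection. Nothing therefore forces S to increase with injury. Indeed, in the first 100 ml, S is roughly eight times smaller after three days of storage than after one. Prior lysis, delayed detachment or slow washout might reduce H, or other cells might swell N.

We need not settle the cause to choose a collection that works. Divert that 100 ml, then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C, reaching 5 mmHg over 30 minutes without exceeding 25 ml/min. With this complete procedure, S is near zero without storage, around a sixth after one day and around half after three.

Finally, S also grows when N shrinks, which accounts for part of that rise. Hence rank the sets by S in the recirculated medium, and report H and N beside it.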